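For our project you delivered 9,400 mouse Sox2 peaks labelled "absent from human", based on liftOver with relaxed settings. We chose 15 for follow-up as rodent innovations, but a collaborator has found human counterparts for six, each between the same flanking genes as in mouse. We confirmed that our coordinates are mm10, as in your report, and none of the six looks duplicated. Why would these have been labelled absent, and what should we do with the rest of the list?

Our label overstated the evidence, and I'm sorry it affected your choices. It should have read "not mapped by liftOver". Most likely these six are ancestral sequences that the mouse to human chains missed. Aligners anchor and filter matches differently, so each misses regions another finds, and relaxed settings cannot rescue sequence the chains lack. Alternatively, the peaks straddle alignment breaks. The unmapped file helps distinguish these: "Deleted" means no chain coverage, while "Split" or "Partially deleted" suggests retrying 100 bp around the summit.

Please treat all 9,400 as unclassified and pause the other nine. Six of 15 suggests a substantial problem, though a handpicked sample cannot give the overall rate. We should reanalyse the list, starting with your 15:

- Query an independently built multispecies alignment such as Ensembl EPO mammals, converting from mm10 as needed. Avoid UCSC multiz, which derives from the same chains. Count peaks with any bases aligned to human bases as alignable, and check flanking genes, since some rescues may be false. Label the rest "not alignable by either method".
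- For those, map the flanks to human and search the intervening sequence with sensitive LASTZ or BLASTN, requiring reciprocal matches.
- Check rabbit, dog and cow, ideally in a Cactus alignment. An outgroup match means the sequence predates rodents, even if humans lost it.
- Call rodent gains only with positive evidence, such as a rodent-specific transposon at the summit and an empty site in outgroups. Leave the remainder unresolved.

Ask your collaborator how the six were found. If they align, they make good positive controls, whereas shared position alone could reflect independently evolved sites. Check human SOX2 binding in a matched cell type too, because old sequence can still carry rodent-specific binding.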